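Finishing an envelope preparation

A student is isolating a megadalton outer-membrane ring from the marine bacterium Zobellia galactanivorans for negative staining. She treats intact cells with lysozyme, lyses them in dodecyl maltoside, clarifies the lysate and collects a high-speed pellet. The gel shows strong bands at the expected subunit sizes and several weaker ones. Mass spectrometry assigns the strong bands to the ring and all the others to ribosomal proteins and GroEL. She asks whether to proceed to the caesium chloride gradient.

The decision depends on what the contaminants are. Lysozyme added to intact cells may reach only part of the wall, and surviving peptidoglycan is thought to hold OmpA-like proteins in particles that pellet and band with the target. The warning sign is several abundant contaminants sharing a peptidoglycan-binding domain. In that situation, one digests the resuspended high-speed pellet with lysozyme and EDTA at 37 °C and pellets it again.

Here, the extra bands are ribosomal proteins and GroEL. These sediment because they belong to large particles of their own, and the ring subunits already dominate. Further wall digestion would offer little while exposing the complex to warmth and handling losses.

The student should proceed as planned. She resuspends the pellet in 10 mM Tris, 500 mM NaCl, 1% dodecyl maltoside and 5 mM EDTA, adds CsCl to 30% (w/v), and spins at about 215,000 × g for 17 hours in a small swinging-bucket rotor. She then dilutes each fraction in detergent-containing buffer, pellets and resuspends it, and locates the rings by SDS-PAGE and negative staining.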